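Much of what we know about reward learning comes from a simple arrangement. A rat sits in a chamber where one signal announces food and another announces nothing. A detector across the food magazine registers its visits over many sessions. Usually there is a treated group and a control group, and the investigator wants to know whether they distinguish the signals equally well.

Anticipation can take the form of waiting, repeated checking or prompt arrival. Rich reward schedules favor waiting and lean ones favor checking, yet animals on the same schedule still differ. The best indicator can also shift with practice, between cohorts and possibly after lesions. Measure only waiting and you will overlook real learning. Turning it into a ratio cannot restore what you left out.

So record three numbers per trial: entries, percentage occupancy, and signal length minus first-entry latency, all zero when the animal stays away. Gather one animal's trials from both signals throughout training. From each measure, subtract its mean and divide by its standard deviation. Find the first principal component, the weighted sum capturing the most variance, and point it toward approach. Then, crucially, start afresh for the next animal, so that it gets its own weights.

Using session averages for each signal, ask whether group interacts with signal, or with signal and session. Publish the three raw analyses alongside. Support for this composite comes from a single laboratory, and personal weights make animals imperfectly comparable, so verify that each score follows its owner's behavior.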